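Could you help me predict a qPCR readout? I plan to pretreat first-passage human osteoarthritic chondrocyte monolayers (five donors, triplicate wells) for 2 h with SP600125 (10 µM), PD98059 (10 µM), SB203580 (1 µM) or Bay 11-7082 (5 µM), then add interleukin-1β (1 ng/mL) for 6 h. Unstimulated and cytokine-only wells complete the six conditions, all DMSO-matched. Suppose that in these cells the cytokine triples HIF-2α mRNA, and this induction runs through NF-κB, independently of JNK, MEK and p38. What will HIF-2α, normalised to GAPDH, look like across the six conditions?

I'll set each donor's unstimulated wells to 1, which puts interleukin-1β alone at 3. Bay 11-7082 prevents IκBα phosphorylation, and 5 µM with a two-hour head start is a reasonable exposure for suppressing NF-κB. The other three compounds target JNK, MEK and p38, which this induction does not need.

I do wonder whether the inhibitors could shift basal HIF-2α, directly or through a regulator such as microRNA-365, since there are no inhibitor-only wells. To mimic a complete block, though, a compound would have to cut the transcript by about two thirds within eight hours. To hide one, Bay would have to triple it by another route. Nothing here suggests effects that large, and modest shifts would leave the pattern intact.

I also consider whether Bay toxicity could distort GAPDH. It is a reactive compound, but eight hours at 5 µM should be reasonably tolerated, and normalisation largely cancels modest cell loss. GAPDH would have to move about 1.6 cycles relative to other transcripts to create or erase a threefold difference, which seems unlikely.

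So I expect roughly 1 for unstimulated cells, 3 for cytokine alone, and about 3 each for cytokine with SP600125, PD98059 or SB203580. Cytokine with Bay 11-7082 should be near baseline, at roughly 1 to 1.5 allowing for incomplete inhibition. Donors will differ in amplitude, but only Bay should clearly suppress the induction.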